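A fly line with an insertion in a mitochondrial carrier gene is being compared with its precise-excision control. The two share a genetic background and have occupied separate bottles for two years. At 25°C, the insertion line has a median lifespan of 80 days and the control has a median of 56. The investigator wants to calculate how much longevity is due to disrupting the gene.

Reporting 80/56 − 1, or 43%, would credit the gene with everything that differs between the bottles, including their viruses.

Consider how each median arises. Larvae eat food on which their parents defecated, so a fecally spread agent such as Nora virus persists within a stock, commonly without obvious symptoms. Matching chromosomes does not match infections, and each repeat cohort inherits the same bias.

Let C and M be the uninfected lifespans of control and mutant, and let infection remove fractions f and g. Then:

Observed ratio = (M/C) × (1 − g)/(1 − f).

If the gene does nothing and only the control is infected, the apparent gain is f/(1 − f). Losses of a quarter to two fifths thus produce gains of one to two thirds. Here, f = 0.30 explains everything. A median of 56 days is no reassurance when healthy wild types can reach about 70–90.

Infecting both lines would not ensure f = g, because the cost appears to vary with genotype. We therefore need both terms at zero, which dictates the procedure.

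1. Detect infection in each stock by RT-qPCR for Nora, and ideally Drosophila A, C, and sigma viruses, with positive and host reference controls. Use flies at least three weeks old, since younger ones may have low titres.
2. If either is positive, immerse embryos from both in 3% bleach for three minutes, followed by two one-minute distilled water rinses. Agents inside eggs, including sigma, remain.
3. Replace bacteria through fresh food or cultured commensals. Untested feces could restart the cycle.
4. Allow at least two generations and retest. Keep clean lines apart and test each cohort in old age, since reinfection makes f or g positive again.
5. Estimate M/C from three or more independent cohorts, including a second wild type, and compare medians by ANOVA with multiple-comparison correction.

Evidence for large Nora costs is correlational and narrow, so measure your own recovery. A ratio falling to one implicates a removable agent without identifying it. A ratio remaining above one warrants rescue or an independent allele.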